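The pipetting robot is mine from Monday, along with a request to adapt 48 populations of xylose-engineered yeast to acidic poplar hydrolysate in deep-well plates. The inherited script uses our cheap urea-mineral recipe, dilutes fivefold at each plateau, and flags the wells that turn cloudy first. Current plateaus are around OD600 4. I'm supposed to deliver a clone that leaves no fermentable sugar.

A winner picked by early cloudiness could be tolerant yet leave the xylose, because underfed wells may stop before reaching that last sugar. I'll give 32 wells 10 g/L yeast extract, keep 16 on minerals, and verify xylose depletion at transfer. I'll also dilute to OD600 0.1 or less, as fivefold dilution lets crowding mask sensitivity.

Afterwards, clones from every population go into concentrated cheap medium, ranked by leftover xylose and biomass ahead of lag. Only some enriched clones may cope, and the evidence is slim, so that screen decides.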